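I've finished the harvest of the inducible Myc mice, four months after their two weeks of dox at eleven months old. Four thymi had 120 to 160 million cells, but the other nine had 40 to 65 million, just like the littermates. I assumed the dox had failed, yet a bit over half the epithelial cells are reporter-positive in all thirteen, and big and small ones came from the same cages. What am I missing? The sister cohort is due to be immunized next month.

The dox worked, and the nine are most likely nonresponders. Inducing Myc in aging epithelium may regrow the thymus in only about a third of mice, for unknown reasons, and the reporter doesn't tell you which.

Expect a similar split in the sister cohort, and size their thymi by ultrasound shortly before immunizing, using blood naive T cell counts as a rougher fallback. Calibrate now against cell counts in spare mice and fix a cutoff, such as 1.5 times mean littermate cellularity.

Compare enlarged transgenics with unenlarged transgenics, dox-treated littermates and young controls, since pooling would dilute any benefit. Regrowth isn't randomized, so check baseline health and also report the response fraction and pooled genotype comparison. If responders are too few, induce at least three times the number you need, allowing three to six months. Naive T cells may recover less in nodes than spleen, so check the tissue your immunization route depends on.

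Less likely causes are:

1. The Myc allele is missing, unrecombined or silenced, mainly a concern with a separate reporter. Regenotype both cohorts, compare parents and zygosity, then test recombination and transgene RNA in sorted epithelium. Select the right breeders or, for poor recombination only, extend dox.

2. Different epithelial subsets were induced. Regate by Ly51 and UEA-1 if you stained for them, and pilot longer induction if cortical labeling differs.

3. The four large thymi are abnormal. Those are normal youthful counts, but CD4/CD8 profiles and histology will check for lymphoma.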